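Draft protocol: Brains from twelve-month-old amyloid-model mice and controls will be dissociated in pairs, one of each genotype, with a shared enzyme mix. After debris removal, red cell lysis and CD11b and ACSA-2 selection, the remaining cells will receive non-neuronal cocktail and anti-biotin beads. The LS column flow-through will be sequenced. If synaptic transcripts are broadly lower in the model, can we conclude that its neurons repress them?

Comments: Uneven digestion would be many reviewers' first objection, but paired processing with one enzyme mix answers it. The weaker point is that the product is whatever is left over. Leftovers include every insufficiently labelled cell, and because sequencing measures shares of a total, RNA from those cells lowers the share of everything else.

Here the likely intruders are endothelial cells and oligodendrocytes. If they form more of the model's flow-through, synaptic transcripts will fall together, and dilution will be reported as repression.

The cocktail can give 90% purity or more in adult brain, but can also leave many of these cells. Outcomes differ among laboratories for unknown reasons, so establish yours first:

1. Pilot both genotypes. Measure Pecam1, Cldn5 and Olig2 against Map2 and Tubb3 by RT-qPCR, along with Aif1, Gfap and the pericyte marker Rgs5.
2. If endothelium persists, add 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads, and incubate for 12 minutes at 2–8°C.
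3. Support for that addition is slight, so process a split suspension with and without it. Ct(Cldn5) − Ct(Map2) should rise, by about one cycle for each halving of endothelial signal.
4. If oligodendrocytes persist, try anti-O4 MicroBeads ahead of the cocktail.
5. Measure recovery, which can run from about 24,000 cells to 450,000 or more. If RNA is below roughly 100 ng, use a single low-input library method for both genotypes.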